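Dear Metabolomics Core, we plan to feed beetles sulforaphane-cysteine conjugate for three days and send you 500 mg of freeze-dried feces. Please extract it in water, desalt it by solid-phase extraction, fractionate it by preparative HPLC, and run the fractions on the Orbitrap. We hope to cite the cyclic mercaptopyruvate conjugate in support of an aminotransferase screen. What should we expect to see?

Thank you for the details. As requested, our first measurement would come after two separations, with your metabolites in solution for much of that time. Anything reactive will be partly replaced by its products before we see it. Blood samples have a similar problem: while mouse blood waits on ice, arginine can plunge and ornithine climb, probably through continued enzyme action, until the numbers no longer describe the mouse.

Expect to find your conjugate, then, but like that ornithine it may be more abundant than in the original sample, making your screen look better justified than it is.

Specifically, this conjugate arises spontaneously during cleanup from a 4-amino analogue that retains the cysteine nitrogen. Finding it in a fraction cannot demonstrate transamination. The rate is unmeasured, so we cannot correct for it afterwards.

Please let us inject some crude extract immediately, and include feces from beetles fed no conjugate. We will look for the analogue's anion at m/z 295.025, one dalton below your target, and follow both after each separation. Please also feed one group conjugate made from [¹³C₃,¹⁵N]cysteine. If the analogue shifts by four daltons while your target shifts by three, start your screen with enzymes that oxidise amino groups, such as L-amino acid oxidases.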